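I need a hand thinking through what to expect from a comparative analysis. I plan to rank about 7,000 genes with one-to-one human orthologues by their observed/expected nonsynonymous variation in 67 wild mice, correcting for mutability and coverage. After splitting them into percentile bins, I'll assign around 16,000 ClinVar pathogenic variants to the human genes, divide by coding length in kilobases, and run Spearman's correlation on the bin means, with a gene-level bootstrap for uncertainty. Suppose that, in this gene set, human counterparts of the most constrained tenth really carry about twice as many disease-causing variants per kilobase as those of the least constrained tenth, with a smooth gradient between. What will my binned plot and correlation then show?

Each percentile bin will hold about 70 genes and, on average, 160 pathogenic variants. For similar coding lengths, a twofold gradient means roughly 210 variants per bin at one end and 105 at the other. Counting noise of about 8% could not hide that.

If the analysis nevertheless failed, the first suspect would be the ranking, since mutability and coverage corrections cannot remove sampling noise from 67 mice. Short genes with few expected variants can land in extreme bins by chance. That would weaken a gradient defined by underlying constraint, but erasing it would require nearly random ranks. If the stated difference applies to the tenths as measured, this dilution is already included.

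The second suspect would be the concentration of ClinVar entries in a few heavily studied genes, which dividing by length does not correct. If the gene-level standard deviation is roughly two to four times the mean, bin means will scatter by about 25–50%, against a trend with a standard deviation near 20%. That gives a correlation of roughly 0.4–0.6 in magnitude, whereas 100 bins need only about 0.2 for significance. Clustering should therefore roughen the plot without erasing the trend, and the gene-level bootstrap will reflect it.

The plot should show pathogenic variant density rising with constraint, about twofold between the outer tenths, with scatter and occasional spikes. Spearman's correlation will probably be moderate and significant, with a bootstrap interval excluding zero. It will be negative if bins run from low to high observed/expected ratio, and positive if higher percentiles mean greater constraint. Its size describes bin averages, and the association for individual genes will be much weaker.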